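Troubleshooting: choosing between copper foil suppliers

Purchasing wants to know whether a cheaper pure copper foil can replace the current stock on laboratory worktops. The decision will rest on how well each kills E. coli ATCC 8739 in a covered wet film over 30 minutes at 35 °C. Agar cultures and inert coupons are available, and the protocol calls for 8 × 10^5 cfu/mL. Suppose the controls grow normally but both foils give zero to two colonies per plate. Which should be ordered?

Those counts would not show that the foils are equivalent. Both would be at the assay's limit, where quite different kills look alike.

The remedy is to start with more bacteria. It is tempting to reject this on the grounds that crowded cells would bind the copper and protect each other. Yet under these conditions, raising the inoculum from about 10^5 to 10^9 cfu/mL brings no detectable decline in log reduction. One possible explanation is that the metal keeps supplying ions and kills on contact, although scatter or detection limits could conceal modest protection.

1. Suspend the cells at 2 × 10^8 cfu/mL in 1/500 nutrient broth. Place 400 µL on each coupon, add a 4 × 4 cm plastic cover, and hold it humid at 35 °C.

2. Obtain the additional cells from agar, as usual. Cells raised in liquid withstand copper better, and their survival could be wrongly blamed on density.

3. Work out R = log10(control count / copper count) for each foil, using inert coupons held for the same period. At constant R, a hundred times the input gives a hundred times the survivors.

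4. Check the density change on your own bench, because results are mixed across labs. Divide replicate cultures between the original and higher densities and expose them side by side, each with controls. Pick a single time short enough for both to leave countable colonies. If R moves by more than replicate scatter, density matters, and a ranking at the high load should be reported for that load alone.

5. Adjust the exposure if you need a different R. Shorten it for both foils if even dense films leave nothing, and expect only loose control over the kill.

With the check satisfied, note the raised density as a protocol modification, compare the foils' R values against their scatter, and base the order on that comparison.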